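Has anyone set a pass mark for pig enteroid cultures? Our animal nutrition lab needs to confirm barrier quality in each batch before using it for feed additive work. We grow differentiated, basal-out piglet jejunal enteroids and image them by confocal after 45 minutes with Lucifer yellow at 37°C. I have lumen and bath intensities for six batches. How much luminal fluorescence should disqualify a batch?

Judge batches by dye retention, provided your healthy enteroids accumulate it. Human basal-out jejunal enteroids can concentrate Lucifer yellow internally, probably via apical BCRP, so rejecting bright batches could discard your best. That evidence is sparse and other labs' findings vary, so test it in your pig cultures first.

Load at 100 µM and 37°C for around 30 minutes, then track lumen/bath intensity relative to its post-loading value for 90 minutes with calcium present. Pass batches that hold steady and then dim sharply after 30 minutes in excess EDTA.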